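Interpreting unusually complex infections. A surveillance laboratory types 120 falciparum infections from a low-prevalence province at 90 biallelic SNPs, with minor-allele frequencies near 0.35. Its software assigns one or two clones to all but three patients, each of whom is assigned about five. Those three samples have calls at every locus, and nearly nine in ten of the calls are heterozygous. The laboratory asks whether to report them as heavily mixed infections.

The usual reading takes high counts at face value, which can mislead when a generous maxCOI in THE REAL McCOIL's categorical method inflates samples with few or no heterozygous calls. Such samples often have many missing or minor-allele calls. These three, however, are fully typed and overwhelmingly heterozygous. Five unrelated clones predict a heterozygous fraction of 1 − 0.35^5 − 0.65^5, or about 0.88, which matches the observations. The usual reading is therefore right, and the laboratory should report all three as heavily mixed, giving the estimates with their credible intervals.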